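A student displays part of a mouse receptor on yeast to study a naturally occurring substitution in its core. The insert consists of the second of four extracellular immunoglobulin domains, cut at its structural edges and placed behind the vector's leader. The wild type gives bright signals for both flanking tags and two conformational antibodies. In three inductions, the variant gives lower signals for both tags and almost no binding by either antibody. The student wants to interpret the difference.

**Question 1. When can construct boundaries produce this pattern?**

They can do so when a native signal peptide or hydrophobic membrane-proximal stretch remains outside the fold, depressing both tags and conformational binding.

**Question 2. Does that apply here?**

It does not. The insert is an internal domain containing neither segment, and the wild type displays well with identical ends.

**Question 3. What should the student conclude and do?**

The substitution probably impairs folding. The student should keep the boundaries and report each geometric mean relative to wild type, as usual.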